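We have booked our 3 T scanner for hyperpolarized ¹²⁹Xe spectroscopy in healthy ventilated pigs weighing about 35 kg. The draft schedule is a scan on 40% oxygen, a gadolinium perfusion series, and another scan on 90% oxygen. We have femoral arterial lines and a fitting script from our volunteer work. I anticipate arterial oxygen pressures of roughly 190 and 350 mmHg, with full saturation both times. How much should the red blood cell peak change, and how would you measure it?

In pigs, rising oxygenation lowers the red blood cell (RBC) shift, and the effect appears to persist after arterial hemoglobin is full. Human experience would lead you to expect a slight rise or a plateau, so plan around arterial oxygen pressure (PaO₂) instead.

For roughly 180 to 390 mmHg, use RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm. Your pressures predict 208.7 and 207.1 ppm, a fall of about 1.6 ppm, with the membrane remaining near 197 ppm. Across the full span from 40% to 100% oxygen, also expect about 10 Hz of RBC broadening and a rise of about a fifth in the RBC-to-membrane ratio.

First, move gadolinium after the last xenon scan so that it cannot be confused with oxygen. Add levels such as 55% and 70%, and either randomize them all or close with a return to 40%. Give each about 20 minutes, sample arterial blood just before acquiring, and use identical inflation.

Next, reset your script using an average of your pig spectra. A window centered on the human 218 ppm could miss the peak entirely. Work in the time domain, with a Voigt membrane component and Lorentzians for gas and RBC.

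Then tabulate the RBC-membrane separation beside the gas-referenced shifts. It should close from nearly 12 ppm to about 10, with the membrane moving only around 0.1 ppm. Two peaks sliding together point to the reference.

Finally, regress shift on measured PaO₂, using the middle levels to test whether a − b × ln(PaO₂) fits better than a line. Should you want to estimate PaO₂ from spectra, admit linewidth and its interaction with shift only if they help in held-out pigs. Match lobes in any regional comparison.

These figures are provisional, and your own reordered or repeated levels will test them. Keep the calibration to healthy pigs, and regard regional oxygen maps as unvalidated.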